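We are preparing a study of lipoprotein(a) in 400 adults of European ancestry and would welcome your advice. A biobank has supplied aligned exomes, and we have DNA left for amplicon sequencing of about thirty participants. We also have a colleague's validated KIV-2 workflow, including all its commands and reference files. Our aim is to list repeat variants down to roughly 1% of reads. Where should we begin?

Remap every read to the whole genome using your colleague's exact aligner, version, options and reference. Start from raw reads, or from paired FASTQ made by name-grouping each complete BAM. Omit this only if headers prove the pipelines identical or a subset yields the same calls either way.

Going straight to extraction lets the biobank's mapping determine which reads count as KIV-2. Later realignment repairs neither losses nor contamination from related kringles. The penalty may reach tens of F1 points, though that estimate rests on little evidence.

Next, extract with tight repeat boundaries, keeping multimapping reads. Predict KIV-2B carriage by counting LPA reads with the motif spanning T at KIV-3 exon 1 position 86. Above the mean plus two standard deviations of comparably sequenced known noncarriers, take the whole repeat. Otherwise, leave out the KIV-2B unit's first-exon region. This marker is imperfect.

Realign to one unit and call variants. Use your spare DNA to measure F1 = 2TP/(2TP + FP + FN) for each subtype, instead of quoting your colleague's accuracy.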